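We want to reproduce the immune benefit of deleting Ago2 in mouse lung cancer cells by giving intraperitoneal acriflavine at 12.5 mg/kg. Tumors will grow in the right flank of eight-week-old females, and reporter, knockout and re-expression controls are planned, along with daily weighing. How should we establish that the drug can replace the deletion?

Most people would ask whether the drug acts on its target in the cancer cells, but your planned controls address that. I would ask where else it goes. When a change confined to one cell population is replaced by treatment of the whole animal, the cells meant to respond are treated too, and the same outcome can arise by another route.

Here those cells are leukocytes, so you could credit immunity while depleting it. Ago2 deletion roughly triples tumor leukocytes and needs T or B cells to slow growth. Acriflavine can pass all your controls and slow growth equally, yet halve leukocytes and work without adaptive immunity. The cause is unproven and other labs' results are mixed, so check your own model.

Compare drug with vehicle, and knockout with wild type, in both normal and Rag2-deficient mice. Count CD45+ cells per milligram around day five and again later. Accept the substitution only if the drug, like the deletion, raises the count and loses its benefit in deficient hosts.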